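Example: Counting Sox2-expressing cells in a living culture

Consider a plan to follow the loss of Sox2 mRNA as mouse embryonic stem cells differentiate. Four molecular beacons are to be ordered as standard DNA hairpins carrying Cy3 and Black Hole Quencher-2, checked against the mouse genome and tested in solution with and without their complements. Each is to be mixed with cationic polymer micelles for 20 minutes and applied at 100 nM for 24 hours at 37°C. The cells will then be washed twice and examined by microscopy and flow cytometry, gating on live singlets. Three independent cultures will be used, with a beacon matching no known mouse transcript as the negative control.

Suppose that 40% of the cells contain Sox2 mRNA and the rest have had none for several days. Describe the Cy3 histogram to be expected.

Ideally, 40% of cells would be bright and 60% dark. However, cellular nucleases attack unmodified DNA within minutes to hours, and these beacons have 24 hours, much of it in endosomes and lysosomes. Cleavage separates Cy3 from its quencher without any target, and washing cannot remove the trapped dye. This background will probably swamp the signal from a modest number of Sox2 transcripts. Solution tests will miss the problem, although the control beacon will reveal it by lighting up too. Counting would need nuclease-resistant beacons and a shorter incubation.

Expect one broad, shifted peak resembling the control, with most cells fluorescent according to uptake, and no clean 40:60 split.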